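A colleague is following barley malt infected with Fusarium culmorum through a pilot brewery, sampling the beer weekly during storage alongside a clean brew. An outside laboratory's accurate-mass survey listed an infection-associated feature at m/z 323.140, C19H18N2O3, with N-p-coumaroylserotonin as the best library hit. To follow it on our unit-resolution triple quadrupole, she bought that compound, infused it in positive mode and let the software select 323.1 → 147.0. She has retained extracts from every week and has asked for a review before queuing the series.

The method is tuned for the purchased compound and could miss the marker entirely. In this kind of beer, the feature gives cinnamoyl at m/z 131.05, whereas coumaroylserotonin gives coumaroyl at 147.04 and elutes at a different time. The oxygen missing from the acyl half sits on the amine half, so the precursor mass is identical. Neither a good library score nor a parallel rise in serotonin separates these possibilities. Unit resolution is enough to do so, because the fragments are 16 Da apart.

Before running the series, she should do the following.

1. Record a product-ion scan of 323.1 from the infected-beer extract itself. This matters more than any tuning.
2. Find the acyl ion and subtract it from the precursor. An ion at 131 leaves 192, indicating cinnamoyl with oxygenated serotonin or an isomer. An ion at 147 leaves 176, indicating coumaroyl with serotonin. An ion at 163 leaves 160, indicating caffeoyl with tryptamine.
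3. If she sees 131, start with 323.1 → 131.05, test 103.05 and 77.04 as qualifiers, and optimize collision energies on the extract. Keep the 147.04 channel during development.
4. Look for relatives with the same acyl group, particularly a slightly later peak at 307.1, tentatively cinnamoylserotonin. It should give 131, 103 and 77, plus an amine ion at 177 through loss of 130.
5. Spike the purchased standard into the extract. A separate peak with a different acyl ion excludes coumaroylserotonin.
6. Confirm that the new transitions coelute with the survey feature under matching chromatography and are elevated over the clean brew.

The oxygen positions on the amine are unconfirmed, so she should report relative responses for a putative oxygenated cinnamoyl-serotonin derivative. The assignment has not been established across cultivars and fungal isolates, which is why her own scan comes first.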